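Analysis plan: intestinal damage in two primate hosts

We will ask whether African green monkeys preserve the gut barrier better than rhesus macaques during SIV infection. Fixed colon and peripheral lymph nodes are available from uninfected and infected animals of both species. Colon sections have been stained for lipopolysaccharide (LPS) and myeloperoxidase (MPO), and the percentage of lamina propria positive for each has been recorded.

We will not rank species by these percentages. Healthy green monkeys carry more colonic LPS and MPO than healthy rhesus, overlapping some chronically infected rhesus, despite intact epithelium and almost no LPS in peripheral nodes.

Each infected group will instead be compared with uninfected animals of its own species, allowing for variation between individuals. We will also stain for claudin-3, calculate 100 × damaged epithelial length / total length, and stain axillary nodes for LPS. Barrier failure will mean a rise above baseline with epithelial breaks and distant spread. High, stable staining without either will count as local containment.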